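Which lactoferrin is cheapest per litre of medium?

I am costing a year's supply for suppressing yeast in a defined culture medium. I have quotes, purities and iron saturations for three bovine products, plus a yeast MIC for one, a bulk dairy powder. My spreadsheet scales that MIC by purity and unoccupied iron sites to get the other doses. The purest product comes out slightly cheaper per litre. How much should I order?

Hold the order, because that dose could be an order of magnitude too low. Largely intact lactoferrin can need 8 to 16 times the concentration of a fragment-rich powder, even after being stripped to lower iron saturation. The likely reason is that some fragments are much more antifungal than the whole protein. Get your costing inputs this way.

1. Most importantly, profile each lot by SDS-PAGE at about 2 and 100 μg per lane. The heavy loading reveals minor fragments. Look near 15, 20–30 and 50–60 kDa, and confirm by MALDI-TOF. Grade is no substitute, since research products can contain fragments too.
2. Split every product three ways. Leave one portion untreated. Deplete another by dialysis against pH 3 citrate and then water, for a day each. Load the third with ferric nitrilotriacetate at two irons per protein, then dialyse.
3. Remeasure protein, since dilution can masquerade as lost potency. Measure iron by ICP-MS. Percent saturation is 100 × moles of iron / (2 × moles of lactoferrin).
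4. Determine all MICs together, with one medium and endpoint, going up to about 1,024 μg/ml.
5. Compare portions within a product for the iron effect, and depleted products for the source effect. A single twofold difference is inconclusive.

Now multiply each untreated MIC in mg/l, which is numerically the same as μg/ml, by the price per milligram of protein. That gives the minimum cost per litre, before your dosing margin.

If the powder stays active after dialysis but fails once loaded, your spreadsheet is still not vindicated. Fragments may be retained in the bag, and iron-loaded protein resists the proteolysis that releases peptides.

The expected gap rests on few products, and proving that fragments cause it would take size fractions or a controlled digest. Confirm the dose in your own medium before buying, especially if it is rich in iron.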